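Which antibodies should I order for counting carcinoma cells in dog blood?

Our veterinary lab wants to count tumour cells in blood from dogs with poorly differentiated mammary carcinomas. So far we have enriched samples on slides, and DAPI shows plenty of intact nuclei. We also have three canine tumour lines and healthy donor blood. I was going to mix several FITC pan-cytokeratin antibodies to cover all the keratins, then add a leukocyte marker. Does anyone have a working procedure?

Order the cytokeratin antibodies unlabelled and detect them with a bright, subclass-specific secondary. You do not know how much cytokeratin these tumours carry. If it is scarce, a directly labelled mixture may reveal only about a tenth of the cells, however many keratins it recognises. Several secondaries can attach to one primary, giving more light per target.

Settle subclasses first. With mouse IgG1 primaries, you need an IgG1-specific secondary and an anti-canine CD45 of another subclass that this secondary does not recognise. Otherwise, leukocytes will glow in the tumour channel. A general anti-mouse reagent would bind a mouse CD45 antibody whatever its IgG subclass.

1. Confirm canine reactivity for your primaries. CK3-6H5, AE1 and AE3 are the set used for human cells.
2. Fix and permeabilise the attached cells. Prepare antibodies in PBS containing 1% BSA, 0.05% Tween 20 and an Fc block suitable for dogs, and work at room temperature.
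3. Give the primaries 30 minutes, initially at 5 µg/mL, followed by three washes.
4. Add 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, titrated CD45-PE and 0.5 µg/mL DAPI for 20 minutes, followed by three more washes.
5. Tune concentrations, exposure and cutoffs against your faintest line, unspiked dog blood and a slide without cytokeratin primaries.
6. Score cells that have a nucleus and cytokeratin but no CD45.
7. Run replicate spikes of about 10, 100 and 1,000 cells per line. Percentage recovery is 100 × detected / spiked, and counts should rise in proportion to input.

The support for this recipe comes from a few human lines, so check it by staining matched canine aliquots both ways. Counting before staining will show whether missing cells were lost during enrichment. Even with amplification, you may miss up to about half of the faint cells, and you will miss all that lack cytokeratin.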